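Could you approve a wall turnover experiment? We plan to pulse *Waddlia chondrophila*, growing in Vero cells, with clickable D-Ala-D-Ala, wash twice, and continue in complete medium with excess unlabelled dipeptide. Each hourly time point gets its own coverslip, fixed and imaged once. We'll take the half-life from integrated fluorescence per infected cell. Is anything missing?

Most people would ask about photobleaching, but imaging each coverslip once keeps it from building up over the series. My concern is that you infer removal from what remains while the assembly machinery is still running. Anything replenished as it is removed looks longer-lived than it is. The converse happens in T cells, where newly labelled mitochondrial protein is cleared during a warm wash, so fast disposal passes for weak synthesis.

Your unmeasured flow would be probe that survives washing and keeps entering the wall. In *Chlamydia trachomatis* this happens despite unlabelled competitor, and a flat total conceals rapid turnover. For *Waddlia* it is only a suspicion, but it would make your half-life too long.

First find a reversible inhibitor that prevents labelling when given with the probe. MP265 at 125 µM is a candidate. Compare inhibitor and vehicle chases, sampling closely through the first hour and checking viability. If they agree, keep your plan; otherwise fit the blocked curve. Also withdraw the inhibitor from extra wells after an hour, and fix after 30 and 60 probe-free minutes. Returning signal would reveal a reservoir.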